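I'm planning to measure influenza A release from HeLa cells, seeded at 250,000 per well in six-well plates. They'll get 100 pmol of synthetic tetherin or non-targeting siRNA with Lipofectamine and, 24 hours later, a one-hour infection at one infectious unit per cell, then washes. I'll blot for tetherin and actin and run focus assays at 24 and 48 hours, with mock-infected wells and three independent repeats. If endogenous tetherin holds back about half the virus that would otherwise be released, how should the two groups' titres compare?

Tetherin is interferon-inducible, so it is natural to wonder whether lipid-delivered RNA could raise its level regardless of sequence. Here, though, both groups get the same lipid and the same amount of RNA, so any such effect is shared. Short synthetic duplexes are generally weak interferon inducers, HeLa cells already make tetherin constitutively, and the targeting siRNA would attack any extra transcript as well. Your blot will show the difference actually achieved, so this does not undermine the comparison.

The knockdown wells should give up to about twice the titre of the non-targeting wells, or 0.3 log10, because removing a block that retains half the virus doubles its release. Partial depletion will give somewhat less. As a rough estimate, if retention scales with protein level, an 80% knockdown would give a 1.8-fold rise.

Expect a similar ratio at 24 and 48 hours. Most cells are infected at the outset and influenza spreads poorly in HeLa cultures, so the difference has little chance to compound. Compare log titres paired within each repeat.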